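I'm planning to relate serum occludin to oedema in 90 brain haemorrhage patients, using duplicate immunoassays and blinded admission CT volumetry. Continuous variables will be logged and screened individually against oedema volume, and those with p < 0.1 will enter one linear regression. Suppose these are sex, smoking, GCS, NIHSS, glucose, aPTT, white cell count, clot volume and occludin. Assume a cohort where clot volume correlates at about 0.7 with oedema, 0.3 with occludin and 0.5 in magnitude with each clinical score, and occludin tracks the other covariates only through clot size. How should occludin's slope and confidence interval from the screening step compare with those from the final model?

I'll follow occludin's variation through both models in standardised units. At screening, it gets credit for any association of its own plus what it borrows from clot volume, roughly 0.3 × 0.7 = 0.21. In the final model, that borrowed part goes back to clot volume.

Could the overlapping predictors leave too little occludin variation for a stable estimate? It shares only 9% of its variance with clot volume and nothing further with the rest, so 91% remains. That gives a variance inflation factor of about 1.1, adding 5% to its standard error, whereas doubling the error would take a factor of four. GCS and NIHSS may blur each other's coefficients, but that won't spread to occludin.

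Next I ask what remains of oedema's variation. Clot volume removes about half, cutting residual scatter to roughly 0.7 of its former size. Allowing for the slight inflation and eight extra predictors, I estimate that occludin's standard error falls from about 0.105 to 0.085.

So I expect a smaller slope with a confidence interval roughly 20% narrower. The adjusted slope should be about (r − 0.21)/0.91, where r is the screening correlation. If occludin only reflects clot size, roughly 0.21 ± 0.21 becomes 0 ± 0.17, while a screening slope of 0.40 would retain about 0.21. I would read that drop as proper removal of confounding by clot size.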